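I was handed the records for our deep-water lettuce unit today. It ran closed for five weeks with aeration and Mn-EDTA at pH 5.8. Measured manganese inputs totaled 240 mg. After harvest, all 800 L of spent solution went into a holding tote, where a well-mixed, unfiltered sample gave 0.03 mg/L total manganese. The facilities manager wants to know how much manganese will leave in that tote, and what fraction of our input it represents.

Most of the manganese has left the solution, so I should think about whether its destination matters. It would if I were reporting crop uptake. In tanks like ours, the portion of depleted manganese that never turns up in the plants can be nothing or more than half. I would then need tissue concentrations and dry masses, and without them I could only give a ceiling.

But the request concerns what is in the tote, and that liquid was measured directly. Wherever the rest went, the tote holds the same amount. The sample was mixed and unfiltered, so the total assay also covers suspended particles. The ordinary calculation is right.

I multiply concentration by volume: 0.03 mg/L × 800 L = 24 mg. Then I divide by input: 24 / 240 = 10%.

I will tell the manager that the spent solution carries away 24 mg of manganese, one tenth of what we supplied. I have no reason to order plant digests or adjust that figure.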